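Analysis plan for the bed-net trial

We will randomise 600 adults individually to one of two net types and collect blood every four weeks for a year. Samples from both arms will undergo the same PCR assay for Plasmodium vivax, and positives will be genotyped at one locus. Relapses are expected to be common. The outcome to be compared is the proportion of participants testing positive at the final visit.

A hurried estimate of infection length from such samples would risk being too low. In simulated vivax cohorts typed at one locus, a model that reconstructs hidden histories under constant relapse rate and detectability understates both blood-stage duration and the wait until relapse. Our outcome, however, is counted directly from test results, and no duration is inferred. We will therefore divide positives by participants tested in each arm at the final visit, and report the difference in observed prevalence with its 95% confidence interval.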